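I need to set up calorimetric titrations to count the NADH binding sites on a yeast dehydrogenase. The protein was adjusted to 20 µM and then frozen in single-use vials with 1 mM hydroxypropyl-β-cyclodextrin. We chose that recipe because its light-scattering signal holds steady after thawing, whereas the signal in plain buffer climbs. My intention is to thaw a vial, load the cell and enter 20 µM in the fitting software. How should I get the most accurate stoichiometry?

Your largest uncertainty is the 20 µM. Fitted stoichiometry scales with the fraction of protein able to bind, so losing half would roughly halve your answer. Steady scattering cannot exclude that, or even near-total loss: the cyclodextrin may simply arrest aggregates that formed before you began watching. Such a dose benefits some proteins and barely rescues others.

Before titrating, spin a thawed vial, preferably in an ultracentrifuge. Compare its supernatant protein absorbance, A, with A₀ from never-frozen protein at 20 µM. The precipitated share is 1 − A/A₀, and your soluble concentration is 20 µM × A/A₀.

If there is a loss, use fresh protein or reformulate. Freeze cyclodextrin and sorbitol series from well below 1 mM into the tens or hundreds of millimolar, and pick a condition where nothing is lost on spinning.

Next, compare the recovered protein with fresh material by circular dichroism and sedimentation velocity, since soluble protein can be misassembled and concentrated cyclodextrin can destabilize it. Finally, titrate the supernatant, enter its measured concentration, and match the additive in the cell and syringe.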